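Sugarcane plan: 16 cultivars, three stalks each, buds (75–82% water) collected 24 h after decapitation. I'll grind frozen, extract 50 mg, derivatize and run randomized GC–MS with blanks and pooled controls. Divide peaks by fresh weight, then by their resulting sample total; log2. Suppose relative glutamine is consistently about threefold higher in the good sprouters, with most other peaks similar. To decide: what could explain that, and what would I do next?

Plant GC–MS profiling was largely worked out on material such as Arabidopsis leaves and potato tubers. It relies on samples having comparable water content and on no single compound overwhelming the derivatization or the total signal, so it is worth asking whether your buds qualify.

Water content could in principle distort a fresh-weight comparison. However, your range means 18–25% dry matter, at most about a 1.4-fold difference. Fresh weight also cancels exactly when you divide by the sample total, so it cannot produce this result.

Sucrose is the more distinctive feature of cane, especially if stalk tissue comes away with the bud. It could dominate the total, but a threefold change in that denominator would shift nearly every peak together, and most of yours are similar. Glutamine also partly cyclizes to pyroglutamate during preparation and analysis. That adds scatter, but with randomized runs and stable pooled controls it is unlikely to create a consistent threefold difference that tracks sprouting.

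The likeliest reading is that good sprouters really have more glutamine relative to their other metabolites at 24 h. They may have better nitrogen reserves, import or assimilate more nitrogen, or mobilize protein sooner, any of which could support outgrowth. Alternatively, their buds may already be waking, with glutamine rising as a consequence. One time point cannot separate these.

I would next quantify glutamine, glutamate and asparagine by LC–MS with labelled standards, sampling buds and adjacent nodes before decapitation and at about 6, 12, 24 and 48 h. That will show whether the difference is pre-existing or induced. Then feed glutamine to single-bud setts of poor sprouters, against water and an equal amount of inorganic nitrogen, confirming uptake and scoring sprouting. Improvement with both sources would point to nitrogen supply, improvement with glutamine alone to its synthesis or signalling, and no improvement to glutamine being a marker.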